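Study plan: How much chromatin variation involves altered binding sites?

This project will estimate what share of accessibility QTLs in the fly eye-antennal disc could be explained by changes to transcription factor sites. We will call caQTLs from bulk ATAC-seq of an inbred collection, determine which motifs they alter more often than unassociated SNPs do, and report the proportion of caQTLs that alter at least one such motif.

The numerator depends on a motif list discovered in a tissue of mixed cell types. In this disc, pooled testing omits motifs that emerge within each population's accessible regions, so variants altering only those motifs would go uncounted.

Alongside the pooled test, we will test within topics from an independent single-cell ATAC atlas, using a cisTopic binarization threshold of 0.985. Each topic's caQTLs will be compared only with unassociated SNPs in that topic, by Fisher's exact test on Cluster-Buster score changes exceeding 3 in magnitude. One correction will cover every motif and topic, and similar motifs will be merged into families.

Even chance hits would raise our proportion, so added families remain candidates. We will keep one caQTL per peak, fix the cutoff and control pool, and compare the number of added families with that from about 100 permutations of peaks among topics. SNPs will travel with their peaks, and topic sizes and caQTL counts will remain similar.

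The denominator will include caQTLs outside all topics. We will report the pooled estimate, and add an expanded one only if the real topics clearly outperform the permutations.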